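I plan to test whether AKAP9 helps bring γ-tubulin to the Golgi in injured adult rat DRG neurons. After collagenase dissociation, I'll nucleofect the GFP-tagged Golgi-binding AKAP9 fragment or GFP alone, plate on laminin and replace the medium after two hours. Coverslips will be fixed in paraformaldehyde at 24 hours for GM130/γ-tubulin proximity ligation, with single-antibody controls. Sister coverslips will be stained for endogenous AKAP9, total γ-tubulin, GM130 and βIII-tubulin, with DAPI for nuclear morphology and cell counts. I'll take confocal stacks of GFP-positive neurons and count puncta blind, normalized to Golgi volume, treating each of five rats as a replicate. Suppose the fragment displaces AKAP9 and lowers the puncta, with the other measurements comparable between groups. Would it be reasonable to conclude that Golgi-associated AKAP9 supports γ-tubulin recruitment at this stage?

Your inference needs a fall in puncta to reflect less γ-tubulin near the Golgi, so I considered what else could lower that signal in these neurons.

Much of the reasoning about AKAP9 comes from dividing cells with a compact Golgi beside an active centrosome, where the two γ-tubulin pools are easily confused. Adult DRG neurons have Golgi stacks spread through a large soma, so a single centrosome should contribute little to puncta counted throughout it. Satellite glia can cling to these cells, but confocal stacks and the GFP outline should let you keep their signal separate. Dissociation itself severs the axons, so at 24 hours these are reasonably described as injured neurons.

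The fragment could disrupt the Golgi or reduce the amount of either target. However, you normalize to Golgi volume, and in your scenario GM130 and total γ-tubulin are comparable. Because this region of AKAP9 associates with GM130, it could also obstruct antibody binding, but substantial masking should weaken ordinary GM130 staining on the sister coverslips. Subtler interference with ligation remains possible, although it is a less economical explanation when endogenous AKAP9 has visibly left the Golgi.

Nucleofection is hard on adult neurons, but both groups undergo it, and comparable counts, nuclei and βIII-tubulin argue against selective toxicity. Chance proximity to cytosolic γ-tubulin will produce some background, which should be similar between groups and would tend to shrink the relative difference. A day might be too short for the fragment to act, but observed displacement answers that concern.

Yes, I would go ahead as planned, and I would be reasonably confident in that conclusion given the results you describe. The remaining risk, that the fragment also displaces another GM130 partner, is an ordinary limit of a competing fragment and is compatible with your measured wording. The result would support a role for Golgi-associated AKAP9 in recruiting or retaining γ-tubulin at this stage, without establishing direct binding or microtubule nucleation.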